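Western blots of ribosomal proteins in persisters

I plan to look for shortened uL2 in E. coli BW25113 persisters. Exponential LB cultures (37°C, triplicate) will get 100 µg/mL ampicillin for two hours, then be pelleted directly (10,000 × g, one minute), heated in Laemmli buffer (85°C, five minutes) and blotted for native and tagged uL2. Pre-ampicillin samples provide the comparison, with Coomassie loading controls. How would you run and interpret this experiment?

The first quantity to estimate is how much of the pellet belongs to persisters. An exponential culture holds roughly 10^8 cells per mL, and two hours of ampicillin might leave 0.01 to 0.1% alive, or 10^4 to 10^5 cells. At roughly 0.2 pg of protein per cell, survivors contribute 2 to 20 ng per mL, against 20 µg originally. With around 10^4 ribosomes each, they contain only about 5 to 50 pg of uL2.

Most killed cells lyse, and free ribosomes stay in the supernatant at 10,000 × g for one minute. However, unlysed dead cells, envelopes and aggregates do sediment. If just 1% of the original uL2 comes down with them, it outweighs the survivors' share roughly ten to a hundred times. Clearance would have to exceed about 99.9 to 99.99% for persisters to dominate, which direct pelleting is unlikely to achieve.

That dead material is also a plausible source of shortened uL2. It has spent up to two hours exposed to proteases, including outer-membrane OmpT, which favours the paired basic residues common in ribosomal proteins. Heating in Laemmli buffer cannot undo earlier cleavage. Native and tagged uL2 would both be affected, the pre-ampicillin sample lacks comparable lysis, and Coomassie staining would merely equalise debris against healthy cells.

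As planned, the blot would mainly report on killed cells, so neither a shorter band nor its absence could be assigned to persisters. The experiment should start with roughly 100 mL to a litre, followed by washing and enrichment of intact cells by density separation or viability sorting, with protease inhibitors present. Colony counts should be compared with microscopic counts, since intact cells need not be culturable. The enriched fraction should then be blotted beside the debris, the supernatant and equal numbers of untreated cells, including some mixed with debris and repurified. Only a fragment that enriches with regrowing cells would support shortened uL2 in persisters.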